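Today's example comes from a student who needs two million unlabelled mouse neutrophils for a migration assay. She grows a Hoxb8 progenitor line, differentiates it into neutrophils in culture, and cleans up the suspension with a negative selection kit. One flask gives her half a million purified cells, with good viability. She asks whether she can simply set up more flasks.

Neutrophils drawn from mouse blood often have platelets stuck to them, and those cells tend to go missing during negative selection, probably because the kit discards the whole aggregate. A slow spin cannot help, since it removes only free platelets. When blood is your source and cells are scarce, it is therefore worth piloting platelet depletion in the donors before you bleed them.

But look at where her cells came from. They matured in a flask, from a line that makes neutrophils, and they have never circulated alongside platelets. There are no such aggregates to lose, and there is no donor to treat.

So her instinct is right, and we use ordinary arithmetic. Divide the two million cells she needs by half a million per flask, and you get four flasks. A fifth gives her a margin. She should scale the kit reagents to the total cell number, count before and after selection as usual, and confirm that the cells are mature and viable. Then she can run her migration assay.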